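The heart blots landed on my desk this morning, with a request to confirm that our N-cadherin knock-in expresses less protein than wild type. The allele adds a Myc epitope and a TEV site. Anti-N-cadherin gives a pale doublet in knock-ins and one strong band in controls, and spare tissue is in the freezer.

Band intensity reflects both the amount of protein and how well it runs, transfers and binds antibody. A tiny tag can smear or split a band, making normal abundance look reduced. I will therefore give TEV-compatible lysates of each genotype either protease or mock treatment, verify complete cleavage, and blot them together for the retained protein. My estimate will be the loading-normalized knock-in to wild-type ratio after cleavage, provided that wild-type signal holds steady. Recovery to about one indicates an artifact, while a persistent deficit is probably real. Immunostaining will provide an independent check.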